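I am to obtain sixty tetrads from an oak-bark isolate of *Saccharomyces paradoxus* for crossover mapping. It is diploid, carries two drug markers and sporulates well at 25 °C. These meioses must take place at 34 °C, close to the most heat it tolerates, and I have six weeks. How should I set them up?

Wild isolates can be sterile, but this one's performance at 25 °C disposes of that worry. What gives me pause is that I need a process to finish at the edge of its range. Where that edge falls can depend on the culture procedure as well as on the organism. If I reach for shaken acetate out of habit, I might see hardly any asci and abandon a workable temperature.

In *S. cerevisiae* SK1, the upper limit for sporulation does depend on method: at 37 °C, plates work well and liquid nearly fails. Nobody knows why, so for my isolate this is only a suspicion.

I'll pilot both methods at 34 °C with three colonies. For plates, I'll resuspend each 5 mL YPD overnight culture in 450 µL water and spread 150 µL on acetate sporulation agar. After ten days I'll count 200 cells twice and choose by four-spored asci. I won't propose a cooler incubator until plates have had their chance.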